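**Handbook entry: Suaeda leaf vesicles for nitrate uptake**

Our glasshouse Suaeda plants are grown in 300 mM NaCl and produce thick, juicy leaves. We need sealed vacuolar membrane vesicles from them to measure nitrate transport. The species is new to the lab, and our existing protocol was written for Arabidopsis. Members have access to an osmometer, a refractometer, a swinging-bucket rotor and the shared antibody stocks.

Find where the tonoplast bands before making a large preparation. The Arabidopsis protocol keeps only what floats on 22% sucrose, whereas shoot tonoplast of the related Salicornia bigelovii lies at an estimated 26–31% (1.11–1.13 g/mL). Suaeda may or may not behave similarly, and that estimate says nothing about pump activity.

1. Measure leaf sap osmolality and match the grinding buffer with sucrose to limit osmotic shock. Keep EDTA and magnesium constant, because they affect ribosome retention and hence endoplasmic reticulum density.
2. Load microsomes on a continuous 20–45% (w/w) sucrose gradient. Run it at 100,000 × g and 4°C for about 14 hours, so that membranes reach their own densities.
3. Take twelve equal fractions and read them on the refractometer, since position alone gives only an estimate. At 20°C, density in g/mL is about 0.998 + 0.0038w + 0.000017w², where w is weight percent sucrose.
4. Probe every fraction for V-ATPase (tonoplast), P-type H⁺-ATPase (plasma membrane) and PsbA (thylakoid). Add endoplasmic reticulum and mitochondrial markers, because deeper cuts risk more contamination.
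5. Work out each fraction's share of total V-ATPase as well as its signal per milligram. A clean-looking band may hold very little of the tonoplast.
6. Pool the peak, or pour one step just lighter and one just denser than it and harvest their interface. This choice largely determines your yield.
7. Leave out carbonate and urea washes, which open vesicles and inactivate pumps.
8. Before measuring uptake, confirm bafilomycin-sensitive fluorescence quenching that ammonium reverses. This shows that the vesicles are sealed and pumping.

If a harvest cannot wait for calibration, try 22–24% over 32–34% sucrose at 100,000 × g for two to three hours and collect between the layers. These steps are untested, so save the upper band and pellet until all three have been assayed.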